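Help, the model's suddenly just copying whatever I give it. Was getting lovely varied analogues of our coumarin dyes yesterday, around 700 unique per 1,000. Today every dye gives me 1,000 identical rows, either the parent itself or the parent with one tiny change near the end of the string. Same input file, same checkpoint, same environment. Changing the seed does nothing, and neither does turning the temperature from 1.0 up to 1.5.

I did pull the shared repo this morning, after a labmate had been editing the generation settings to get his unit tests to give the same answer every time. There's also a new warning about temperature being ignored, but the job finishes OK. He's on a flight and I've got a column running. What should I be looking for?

Your labmate has almost certainly switched sampling off, so the model is using greedy decoding. It picks the likeliest token at every step, which for an analogue model usually spells out the parent or something very close. That explains the identical rows, the seed doing nothing and the temperature warning.

Look for do_sample set to false, or a decoding strategy set to greedy or argmax. Running git diff ORIG_HEAD HEAD should show what the pull changed, provided you haven't merged or reset since. Otherwise, git reflog will identify yesterday's commit to compare against. Check the generation script, shared defaults and any generation_config.json.

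Set do_sample=True, or your code's multinomial option, with num_beams=1, and put the temperature back to 1.0, since 1.5 will give more invalid SMILES once it takes effect. Restore yesterday's top_k and top_p if those changed too, because top_k=1 or a very small top_p behaves greedily even with sampling on. Put these in your own run config or pass them directly to the generation call, so that his tests keep working.

Try 100 samples from one dye with two different seeds. The warning should disappear, most rows should be distinct, and the two runs should differ. If the warning persists, print the settings just before generation, as a test or deterministic flag may be overriding yours. If it disappears but the rows are still identical, recheck top_k and look for the seed being reset inside the sampling loop.

If the column needs you now, use git worktree add ../yesterday followed by yesterday's commit hash, and run from that folder, pointing to your usual inputs and checkpoint. That gives you the working version without undoing his edits, as long as Python imports the code from there. Set aside today's outputs, and when he lands, ask him to move the deterministic settings into a config used only for tests.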